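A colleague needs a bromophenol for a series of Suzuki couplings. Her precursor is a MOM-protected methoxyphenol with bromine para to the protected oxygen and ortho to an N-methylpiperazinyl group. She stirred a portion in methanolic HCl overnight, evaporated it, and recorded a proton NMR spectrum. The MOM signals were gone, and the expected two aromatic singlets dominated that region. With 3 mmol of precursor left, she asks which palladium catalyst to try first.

Before choosing a catalyst, she should confirm that she still has the bromide. Acid can apparently protonate such an electron-rich ring at the brominated carbon, letting chloride remove bromine and form a chlorinating mixture. The debrominated arene cannot couple, and the aryl chloride would couple sluggishly. That chloride also gives two singlets, so her spectrum does not exclude it.

She should run LC-MS, looking 44 units below the ⁷⁹Br ion for a 3:1 pair and 78 below for a halogen-free ion.

For the remaining precursor, she should use HBr, because any halogen released is then bromine, which can restore the product. Precedent is narrow, so a small portion should go first. Per mmol, she should dissolve it in 10 mL of dry methanol, cool to −60 °C, and slowly add 0.30 mL of acetyl bromide. After 30 minutes cold and about 12 hours at room temperature, she should confirm conversion and evaporate without aqueous workup.

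Once LC-MS shows a clean hydrobromide, halide analysis will establish its formula weight and the extra base her couplings need.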